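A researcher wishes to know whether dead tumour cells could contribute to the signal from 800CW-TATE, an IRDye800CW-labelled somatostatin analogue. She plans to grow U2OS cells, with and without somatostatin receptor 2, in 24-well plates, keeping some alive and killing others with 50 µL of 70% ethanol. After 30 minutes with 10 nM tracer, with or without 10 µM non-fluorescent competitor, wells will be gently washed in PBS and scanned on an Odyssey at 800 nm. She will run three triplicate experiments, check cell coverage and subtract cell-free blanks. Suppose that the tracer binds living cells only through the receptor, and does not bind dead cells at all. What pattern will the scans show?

If the tracer binds only through the receptor on living cells, just one of the eight conditions should be bright: living, receptor-positive cells given tracer without competitor. The competitor is in 1,000-fold excess, so it should occupy nearly all the receptors and bring that signal close to background. Living cells without the receptor, and dead cells of either line, should retain almost no tracer after washing.

This reading could be undone if ethanol-killed cells fluoresced on their own, since cell-free blanks would not subtract light coming from the cells. To matter, however, that fluorescence would have to be an appreciable fraction of the tracer signal in the 800 nm channel. Cellular autofluorescence comes mainly from molecules such as NADH and flavins, which absorb ultraviolet or blue light and emit in the visible range. They are essentially unexcited by the scanner's laser at roughly 780 nm. Ethanol dehydrates cells, permeabilises their membranes and precipitates their proteins, but none of this creates the extended conjugated structures needed to absorb and emit in the near-infrared. A single layer of dead cells will therefore contribute very little compared with a bright dye bound to an abundantly expressed receptor. Her coverage check will also confirm that dark wells still contain cells.

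The straightforward prediction holds. Across the three experiments, the scans will show strong fluorescence in living, receptor-positive wells without competitor, falling to near background when competitor is present. Living receptor-negative wells and all ethanol-killed wells will read near background, with or without competitor. Under these conditions, dead cells make no meaningful contribution to the signal.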